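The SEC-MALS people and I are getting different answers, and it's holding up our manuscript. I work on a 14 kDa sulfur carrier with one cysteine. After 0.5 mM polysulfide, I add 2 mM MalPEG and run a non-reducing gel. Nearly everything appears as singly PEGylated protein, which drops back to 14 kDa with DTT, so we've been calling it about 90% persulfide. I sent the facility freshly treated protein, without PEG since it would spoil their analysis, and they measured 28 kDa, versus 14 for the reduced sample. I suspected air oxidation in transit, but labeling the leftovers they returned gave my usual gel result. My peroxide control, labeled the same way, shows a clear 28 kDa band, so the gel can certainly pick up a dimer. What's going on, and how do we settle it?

My best bet is a polysulfide-bridged dimer that breaks apart during MalPEG labeling, giving DTT-reversible adducts that mimic persulfide. Your peroxide control only shows that an ordinary disulfide survives labeling. Alternatively, real persulfide could form a noncovalent dimer that SDS separates.

1. Run freshly treated, desalted protein with and without MalPEG, non-reducing and unheated, alongside a DTT lane. A 28 kDa band that disappears with MalPEG implicates labeling. Monomer without label favors noncovalent association. Estimate crosslinking from the unlabeled lane, as dimer intensity divided by dimer plus monomer.
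2. Confirm by denaturing intact LC-MS on unlabeled protein, freshly acidified with 0.1% formic acid. Persulfide gives monomer plus 32 Da, while a bridge gives the disulfide dimer mass plus 32 per extra sulfur. This also catches bridges too fragile for the gel.

Hold the 90% claim until then. DTT reversal supports sulfur incorporation, but even a fully crosslinked sample can give your gel pattern.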